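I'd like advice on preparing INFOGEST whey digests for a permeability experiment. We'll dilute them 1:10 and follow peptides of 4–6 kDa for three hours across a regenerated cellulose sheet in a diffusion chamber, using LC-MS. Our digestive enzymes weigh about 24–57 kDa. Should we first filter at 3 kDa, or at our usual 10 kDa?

You might fear continued digestion, but both filters hold back intact enzymes of that size. A subtler question arises whenever a sample can injure the system measuring it, since injury can imitate a result. Yeast killed by sorbitol plus mating pheromone, for example, make two signalling responses appear incompatible.

With Caco-2 monolayers, 10 kDa filtrate at 1:10 can cause leakage despite normal MTT viability, and 3 kDa generally avoids it. Reports conflict, so you would check electrical resistance if you were using cells.

That damage requires a living barrier, though, and yours is cellulose, with no cells or junctions to disturb. Meanwhile, a 3 kDa membrane would remove much of the peptide you want to follow. Use your usual 10 kDa filter, dilute 1:10, and run the three-hour experiment as planned.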